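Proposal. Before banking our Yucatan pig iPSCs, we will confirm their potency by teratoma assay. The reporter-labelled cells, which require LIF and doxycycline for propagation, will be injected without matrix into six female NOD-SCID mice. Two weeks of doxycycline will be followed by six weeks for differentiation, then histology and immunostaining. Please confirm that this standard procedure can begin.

Review. The design treats an ongoing requirement as though it were needed only to get started. Unless cells outgrow such a need, the period set aside for development may become one of decline.

Pig iPSC tumors can shrink rapidly off doxycycline even when well established, probably because the induced factors still sustain them. Your six weeks could erode what little two weeks had produced, and wrongly disqualify the line.

Please reverse the proportions before starting. Maintain 2 mg/mL doxycycline in the water until tumors measure nearly 10 mm, observing humane limits. Plan on some seven weeks, though supporting evidence is sparse. Then allow only one week of plain water, which can be enough to find markers of all three germ layers in donor cells. Take daily measurements during that week, and collect immediately if a tumor loses half its diameter or shrinks to 5 mm.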